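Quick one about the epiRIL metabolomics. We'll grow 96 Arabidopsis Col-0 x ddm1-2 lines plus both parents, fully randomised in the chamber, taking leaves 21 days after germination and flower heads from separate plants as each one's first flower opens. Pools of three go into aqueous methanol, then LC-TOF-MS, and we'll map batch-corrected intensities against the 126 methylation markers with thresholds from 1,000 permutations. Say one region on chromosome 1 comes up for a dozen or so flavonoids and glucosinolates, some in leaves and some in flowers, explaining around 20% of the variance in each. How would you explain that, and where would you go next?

If this result misled you despite randomisation and permutations, the cause would probably be something inherited with the marker. Flowering time is one candidate, but your flowers are stage-matched and your leaves are age-matched. Residual developmental differences would need to be strong: even if the region explained 30% of flowering variance, each metabolite would need a correlation of roughly 0.8 with flowering time to reach your 20%. That is unlikely across both sampling schemes, and adding flowering date as a covariate will check it cheaply.

The other blind spot is a linked DNA change, especially a transposon insertion inherited from the ddm1 parent. Insertions private to individual lines would not produce a shared peak, so this requires a founder or early insertion in that particular interval. That is less likely than one of its many methylation differences, but needs excluding before you claim an epigenetic cause.

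I'd read this as a real locus, most likely heritable methylation altering a regulator of secondary metabolism, or a few linked genes. Related compounds covary, so your dozen hits may represent only two or three effects. Next, compare expression and bisulfite methylation across the interval in both tissues from contrasting lines, and sequence those lines for shared insertions. Then narrow the region with recombinants and test the best candidates with knockouts and targeted methylation editing.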